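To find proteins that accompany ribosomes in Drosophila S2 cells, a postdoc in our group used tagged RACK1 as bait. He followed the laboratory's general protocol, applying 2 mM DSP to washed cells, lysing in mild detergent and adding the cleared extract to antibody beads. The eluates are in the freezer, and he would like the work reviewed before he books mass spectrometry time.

The booking should wait until he knows how much RACK1 survived the clearing spin. Millimolar DSP may link ribosome-associated proteins into insoluble networks, and eluates cannot show what was discarded. For FMRP, another ribosome-associated protein, preserving solubility can take about a hundredth of the customary dose. The same is plausible for fly RACK1, but it needs testing.

He should center a pilot on 10 µM, covering 0, 0.5, 1, 5, 10, 25, 50 and 100 µM, with 2 mM for reference. Simply halving his dose a few times could miss the useful range entirely. At fixed cell density and volume, he should crosslink for 30 minutes at room temperature, then quench for 15 minutes in 20 mM Tris, pH 7.5.

After lysis, matching proportions of pellet and supernatant go on a reducing blot for RACK1 and another small-subunit protein. The working dose is the highest before either protein's pellet-to-soluble ratio climbs clearly above baseline. Because solubility does not demonstrate crosslinking, he should also look for larger species without reductant and compare partner recovery with and without DSP.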